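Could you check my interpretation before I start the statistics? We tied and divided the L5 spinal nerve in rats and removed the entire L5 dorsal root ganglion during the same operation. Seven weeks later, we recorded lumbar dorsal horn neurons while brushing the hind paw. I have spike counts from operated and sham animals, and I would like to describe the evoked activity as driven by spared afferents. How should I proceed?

Go ahead with that description. Late responses become ambiguous when L5 sensory neurons remain in place, since their axons can bypass a tight ligature, rejoin the sciatic nerve and return to the paw in three to four weeks. You removed the ganglion, so those cell bodies are gone and cannot regenerate anything, even over seven weeks. There is no reason to re-cut the stump. Subtract background firing from each brush response, compare operated and sham groups with neurons nested within rats, and report the input as arriving through the remaining segments.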